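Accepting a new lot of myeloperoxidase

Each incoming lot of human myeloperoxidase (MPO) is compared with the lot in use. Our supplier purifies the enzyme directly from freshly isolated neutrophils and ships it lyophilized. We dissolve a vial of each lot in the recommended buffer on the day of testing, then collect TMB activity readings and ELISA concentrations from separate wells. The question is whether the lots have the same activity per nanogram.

1. Confirm the source. MPO secreted into culture medium suffers irreversible peroxide damage that varies by cell line, so it needs catalase through conditioning and collection, then immunocapture before assay. These lots spent no time in medium, so proceed without catalase.
2. Read both assays against one purified standard, within their working ranges, so that the values share a scale.
3. Divide activity by antigen to allow for differences in vial content.
4. Apply the usual acceptance limits, because a reproducible gap here reflects the material supplied.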